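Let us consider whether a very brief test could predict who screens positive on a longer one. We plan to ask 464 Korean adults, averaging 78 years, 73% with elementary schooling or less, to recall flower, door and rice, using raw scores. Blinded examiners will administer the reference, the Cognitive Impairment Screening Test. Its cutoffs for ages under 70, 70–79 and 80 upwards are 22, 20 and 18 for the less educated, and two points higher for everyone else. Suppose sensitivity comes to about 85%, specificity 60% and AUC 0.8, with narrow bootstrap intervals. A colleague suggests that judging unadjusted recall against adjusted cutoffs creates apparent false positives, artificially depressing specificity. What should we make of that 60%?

The reference cutoff moves by six points across our sample, from 18 in the oldest, less educated participants to 24 in the youngest, better educated ones, while the recall cutoff stays fixed. An 83-year-old with little schooling could therefore forget the words yet pass the longer test, and we would count that person as a false positive. With our participants' age and schooling, such cases may well occur.

Whether they are artificial depends on what we are trying to predict. If we were estimating accuracy for dementia, misclassification by the reference could make a correct recall result look wrong. Our target, however, is a positive result on the longer test as it is actually scored, and its adjustments are part of that definition. Someone who fails recall and then passes it really has been wrongly predicted, and the same would happen in a clinic. Adding age and education to recall might improve agreement, but that would be a different prediction rule with its own specificity.

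We should therefore take the 60% at face value as the specificity of raw three-word recall for this purpose, in a population like ours. The examiners are blinded and the intervals are narrow. Recall would identify about 85 of every 100 people who screen positive on the longer test, while also flagging about 40 of every 100 who screen negative. With an AUC of 0.8, we would have a useful first step that sends a fair number of people for unnecessary further testing.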